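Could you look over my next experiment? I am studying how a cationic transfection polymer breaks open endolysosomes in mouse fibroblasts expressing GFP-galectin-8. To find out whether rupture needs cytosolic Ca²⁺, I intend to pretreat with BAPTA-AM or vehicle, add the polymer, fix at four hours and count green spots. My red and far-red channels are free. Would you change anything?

Yes, immunostain endogenous galectin-3 in red and make that your rupture measure. Galectin-8 recruitment can itself need local Ca²⁺ leakage, so BAPTA-AM could remove your spots without preventing rupture. Galectin-3 recruitment survives chelation.

Count galectin-3 compartments per cell independently of GFP, subtract each pretreatment's polymer-free mean, and compare those increases. Score GFP separately. Red spots persisting without green suggest failed recruitment, which needs checking because this dependence is unestablished for polymers, fibroblasts and overexpressed reporters. Galectin-3 favours extensive damage, so test small leaks or apparent protection by release of preloaded dextran.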